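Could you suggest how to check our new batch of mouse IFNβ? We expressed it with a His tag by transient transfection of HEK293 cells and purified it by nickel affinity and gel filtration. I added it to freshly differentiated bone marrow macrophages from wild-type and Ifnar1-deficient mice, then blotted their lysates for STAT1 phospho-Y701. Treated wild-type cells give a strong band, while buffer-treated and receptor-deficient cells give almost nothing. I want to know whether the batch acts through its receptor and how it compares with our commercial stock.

A standard dose-response experiment will answer both questions. Transfection can complicate this readout when the cells being blotted overexpress STAT1 itself. In some systems, that produces Y701 phosphorylation even without IFNAR1, which shrinks apparent induction. Your plasmid encoded the cytokine and went into the producer cells. The macrophages received purified protein and contain only their own STAT1, so you can interpret their bands in the normal way.

1. Plate equal numbers of macrophages and let them rest overnight. Use the same cell preparation for both cytokine stocks.
2. Prepare matching threefold dilutions of your batch and the commercial material, based on protein concentration. Cover the range from no visible response to a plateau, and include buffer alone.
3. Treat wild-type cells with both series for 30 minutes. Treat the receptor-deficient cells with buffer and the highest dose of each stock.
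4. Lyse on ice with protease and phosphatase inhibitors. Load equal amounts of protein and probe for phospho-Y701 and total STAT1, keeping exposures within the linear range. Put a shared reference lysate on every gel.
5. Express each phospho-band relative to total STAT1. For fold induction, divide that value by the buffer value for the same genotype, provided the buffer signal is measurable.
6. Plot the normalized signal against log concentration and fit a sigmoid curve for each stock. Divide the commercial stock's half-maximal concentration by your batch's to estimate relative potency. A result below one means that yours is weaker.
7. Repeat with macrophages from separate mice and report the spread, since blots give only approximate potencies.

A response that climbs with dose in wild-type macrophages and stays at baseline in the deficient ones shows that your preparation activates STAT1 through IFNAR1. Your first blot already supports that conclusion, so spend most of your effort on accurate dilutions and consistent timing.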